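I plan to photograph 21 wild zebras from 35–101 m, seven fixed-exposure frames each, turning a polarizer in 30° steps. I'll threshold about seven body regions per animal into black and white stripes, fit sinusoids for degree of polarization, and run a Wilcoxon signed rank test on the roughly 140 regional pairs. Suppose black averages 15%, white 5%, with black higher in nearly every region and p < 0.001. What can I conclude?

You can conclude that, under these viewing conditions, light reflected from black stripes is more strongly polarized than light from white stripes, by about 10 percentage points, or roughly threefold.

The 140 pairs do come from only 21 animals, and regions on one zebra share a coat, lighting and camera position. Treating them as independent makes the p-value look more precise than it is. That could change the conclusion if the difference were marginal or driven by a few zebras. Here black is higher in nearly every region, so it must be higher in all or almost all of the animals. Even if each zebra counted as just one observation, a two-sided sign test would give roughly p = 0.000001 for 21 out of 21, and would still be below 0.001 for 19 out of 21. Average the regions within each zebra and report the signed rank test on those 21 pairs, and the finding will stand.

The direction also makes physical sense. Reflection from the hair surface is partly polarized on both kinds of stripe. White hair adds a large amount of multiply scattered, mostly unpolarized light, which dilutes that surface reflection, whereas melanin in black hair absorbs much of the light that enters. The polarized fraction is therefore higher on black. Because each pair comes from neighbouring stripes in the same frames, distance, sun angle and body orientation are closely matched within the comparison.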